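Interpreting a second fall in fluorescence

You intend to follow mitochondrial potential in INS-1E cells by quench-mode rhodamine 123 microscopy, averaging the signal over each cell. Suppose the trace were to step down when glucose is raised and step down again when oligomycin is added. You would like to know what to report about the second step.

Remeasure the response in a part of the nucleus that mitochondria never enter. To find one, make a maximum projection of the mitochondrial images across the entire recording and draw inside the empty nuclear area. Apply that outline to the unfiltered frames and subtract background. This signal follows cytosolic dye and is free of the false second step.

The cell average misleads because it can be read as potential only if quenching keeps mitochondrial brightness steady. At high glucose, oligomycin makes INS-1E mitochondria fainter, pulling the average down with no overall gain in potential. The first step, caused by glucose, does point in the right direction.

Plot the mitochondria on their own to see the loss of brightness; a spatial high-pass filter is one way to isolate them. If your images cannot distinguish them from nuclei, record again at higher resolution. Include a vehicle well and end with 1 µM FCCP.

A usable nuclear trace goes down with glucose and up with FCCP. If yours does not, change to calibrated, nonquenching TMRM. If it does, and stays flat through oligomycin, report no evidence of further hyperpolarization.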